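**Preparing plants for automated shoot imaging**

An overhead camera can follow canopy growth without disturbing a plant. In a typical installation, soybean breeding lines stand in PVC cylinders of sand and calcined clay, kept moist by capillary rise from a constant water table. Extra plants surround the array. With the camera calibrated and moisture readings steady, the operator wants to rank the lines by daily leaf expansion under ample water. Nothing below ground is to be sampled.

Fit a polyethylene sleeve inside each cylinder before filling it, leaving the lower end open so that the medium stays in contact with its water supply. Sleeves are easily mistaken for mere aids to root recovery. Without them, however, soybean can develop small shoots and shallow roots even when well watered, and the camera will record this as poor vigor. Sleeve the surrounding plants too, because undersized borders cast less shade.

The cause is unknown, and the evidence is confined to one soybean system. Anyone wishing to dispense with sleeves should first compare shoot mass and rooting depth in replicated cylinders with and without them.

The medium needs its own check. Grow plants to maturity in sleeved cylinders containing the exact clay product intended for the installation, and reject it if it brings necrotic leaf spots or early death. Steady moisture is insufficient proof, since a harmful mix may wick perfectly well.

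After imaging, examine rooting depth in a few cylinders. If growth is poor, investigate the sleeve and clay, followed by surface moisture.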